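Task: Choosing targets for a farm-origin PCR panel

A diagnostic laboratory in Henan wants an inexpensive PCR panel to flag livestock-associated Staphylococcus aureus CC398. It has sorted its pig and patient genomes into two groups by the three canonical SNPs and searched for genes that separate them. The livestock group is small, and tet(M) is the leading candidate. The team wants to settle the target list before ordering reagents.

Likely fault: The groups are probably mislabelled. The SNPs identify classic livestock CC398, whereas China's separate animal-adapted lineage, including pig MRSA, types as human. Its genomes will have entered the negative group, so a panel trained on these labels could miss most local pig CC398 while appearing accurate.

Quick check: Count the pig isolates in the human group. Many such isolates, especially without immune evasion genes, point to this fault.

Remedy: Correct the labels before selecting any targets.

1. Construct a recombination-masked core-genome tree from your genomes, international references and regional animal, worker and patient genomes. Good coverage of Chinese animals is the priority. Do not filter for MRSA, because the regional clade is mostly methicillin-susceptible.
2. Let the SNPs identify the classic clade and nothing else.
3. Overlay host, SCCmec, resistance genes and scn, chp and sak on all branches.
4. Relabel supported clades as classic livestock (livestock SNPs, usually tet(M)), regional livestock (human SNPs, animal neighbours, no complete immune evasion cluster) or human-associated (human SNPs, human neighbours, immune evasion genes generally retained). Set aside anything else as unresolved.
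5. Screen contemporaneous farm and hospital collections. Accept a gene if at least 70% of isolates and 70% of sequence types carry it in one setting, and fewer than 30% of each carry it in the other.
6. Compare the candidates with the corrected clades, checking that host and gene content agree. Expect tet(L), combined with missing immune evasion genes, to help flag the regional lineage. Keep the SNPs for the classic one.

Cautions: Avoid any single-gene rule. Hospital ST239 and ST5 often carry aac(6')-aph(2''), and pig CC398 MRSA can lack fexA. Farm-wide markers may mainly describe CC9. Evidence on farm CC398 MRSA is thin, and the classic lineage could dominate other herds or later years, so periodically check panel calls against newly sequenced isolates.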